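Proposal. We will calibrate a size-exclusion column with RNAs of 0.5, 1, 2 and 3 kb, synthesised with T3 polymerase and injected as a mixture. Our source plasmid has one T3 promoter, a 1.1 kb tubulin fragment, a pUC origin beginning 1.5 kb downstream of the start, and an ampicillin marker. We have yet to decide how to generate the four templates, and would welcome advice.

Review. Two of these lengths exceed the cloned fragment. Moving a template's end outward sets RNA length only while nothing in between stops the enzyme, and vector sequence comes with no such guarantee.

The longer templates would extend into or across the origin, where about half of T7 polymerases can terminate, probably at a terminator-like element. For the related T3 enzyme this is only a suspicion. If it holds, the mixture would gain an unplanned species, and assigning that peak to the 2 kb standard could distort the calibration.

I recommend that none of the four transcripts include the origin. Make the 0.5 and 1 kb templates from the existing plasmid with suitable reverse primers. For the others, enlarge the insert by at least 1.5 kb first. Run each DNase-treated product separately on a denaturing gel before pooling. A 3 kb trial from the unmodified plasmid would show whether T3 stops in the origin, but without that evidence, use it no further than 1.5 kb.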